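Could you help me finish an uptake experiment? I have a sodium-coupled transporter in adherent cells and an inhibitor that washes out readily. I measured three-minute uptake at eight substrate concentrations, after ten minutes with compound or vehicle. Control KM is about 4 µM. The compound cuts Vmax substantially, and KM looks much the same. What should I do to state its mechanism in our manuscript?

Your rates come from cycling carriers, which abundant substrate can leave mostly facing inward. Compounds preferring that conformation gain potency, perhaps threefold, while the accompanying KM drop disappears into fitting error. Precedents are few, so test yours directly.

Titrate the inhibitor fully at 0.2, 4 and 20 µM substrate in one session, retaining your ten-minute preincubation and checking linearity. Divide the first IC50 by the last. A narrow confidence interval around 1 supports pure noncompetitive inhibition, whereas one wholly above 1 indicates an uncompetitive contribution. Until then, write "apparently noncompetitive."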